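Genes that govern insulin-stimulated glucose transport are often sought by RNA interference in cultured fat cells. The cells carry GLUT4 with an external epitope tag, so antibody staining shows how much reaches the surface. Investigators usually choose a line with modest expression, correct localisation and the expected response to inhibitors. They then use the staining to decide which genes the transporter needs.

Such a line can nevertheless overlook knockdowns that alter endogenous GLUT4, because none of these criteria tests sensitivity to gene depletion. How commonly this happens is unknown. Before screening, silence about ten known regulators in both reporter and parental cells. Express surface signals relative to non-targeting controls, and plot tagged GLUT4 responses against parental GLUT4 responses. Do likewise for endogenous transferrin receptor. A sound reporter gives a tight fit with a slope near one, whereas a flat slope for GLUT4 alone implicates the reporter. Confirm important negatives in parental cells.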